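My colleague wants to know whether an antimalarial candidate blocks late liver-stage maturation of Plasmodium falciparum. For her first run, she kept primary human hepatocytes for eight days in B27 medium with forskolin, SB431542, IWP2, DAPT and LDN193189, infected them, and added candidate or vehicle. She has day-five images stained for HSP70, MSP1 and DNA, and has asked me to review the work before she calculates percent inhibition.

The medium stands out, because it is a recipe for keeping hepatocytes differentiated. Those five compounds together probably yield fewer, smaller schizonts than B27 medium alone, although three help when given separately. If her vehicle controls are already stunted, a real maturation block could be hard to see.

I recommend settling the medium before quoting inhibition. She should split one donor's cells among serum-free Williams' E with B27, that base plus 0.5 µM IWP2, and her present recipe. IWP2 suits her question because it increases schizont size, DNA content and MSP1. Feeding should start the day after plating, continue daily, and resume after a three-hour inoculation with a shared sporozoite batch.

On days five and seven, she should score counts, area, DAPI and MSP1 separately, checking host nuclei for cell loss. Medians from about 100 schizonts per well, across at least three independent experiments, will show her own penalty, whose size is not well established. Unless the mixture outperforms both alternatives, she should drop it and retest the candidate in the better medium.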